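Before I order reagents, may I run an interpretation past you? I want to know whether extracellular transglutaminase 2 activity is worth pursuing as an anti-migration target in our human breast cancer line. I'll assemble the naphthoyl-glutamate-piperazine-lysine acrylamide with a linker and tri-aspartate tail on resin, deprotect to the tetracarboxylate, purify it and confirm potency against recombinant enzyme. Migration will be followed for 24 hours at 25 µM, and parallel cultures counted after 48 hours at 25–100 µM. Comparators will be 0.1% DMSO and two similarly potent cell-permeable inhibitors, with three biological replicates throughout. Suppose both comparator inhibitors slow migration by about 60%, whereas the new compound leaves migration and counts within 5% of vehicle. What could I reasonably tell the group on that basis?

On entering the medium, the new compound carries about four negative charges, which keep it outside the cells. Even at 100 µM, the free acid would release only about 0.4 mM of protons, easily absorbed by the buffer. Within minutes it reaches cell surfaces and matrix, where calcium is plentiful and active transglutaminase 2 exposes its catalytic cysteine. Some enzyme will be oxidised and unreactive, but that enzyme is also catalytically idle, and it becomes a target as soon as it reactivates.

Over the following hours, the molecule may bind albumin, meet thiols or have its tail trimmed by peptidases. These losses could produce a false negative if they left too little inhibitor to capture newly exported enzyme. However, acrylamides react slowly with free thiols, 25 µM is a vast excess over the enzyme, and inhibition persists once established. Nearly all the free compound would have to disappear early, which is unlikely when similarly potent comparators work in the same medium despite also having to cross a membrane. Trimming the tail would leave the inhibitory core intact.

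The cells given comparators experience something additional, since those compounds reach both intracellular transglutaminase 2 and other intracellular proteins. Their 60% slowing shows that the assay can respond, although it does not alone prove the target. Such inhibitors can also disrupt GTP binding by holding the enzyme open, so the effect need not reflect intracellular cross-linking.

The group can reasonably be told that extracellular transglutaminase 2 catalytic activity is not a promising anti-migration target in this line under these conditions, and that the new compound has no appreciable effect on cell number up to 100 µM over 48 hours. The pattern points towards the intracellular enzyme as the better lead, while leaving non-catalytic extracellular roles, such as fibronectin binding, untested. The reagents can be ordered as planned.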